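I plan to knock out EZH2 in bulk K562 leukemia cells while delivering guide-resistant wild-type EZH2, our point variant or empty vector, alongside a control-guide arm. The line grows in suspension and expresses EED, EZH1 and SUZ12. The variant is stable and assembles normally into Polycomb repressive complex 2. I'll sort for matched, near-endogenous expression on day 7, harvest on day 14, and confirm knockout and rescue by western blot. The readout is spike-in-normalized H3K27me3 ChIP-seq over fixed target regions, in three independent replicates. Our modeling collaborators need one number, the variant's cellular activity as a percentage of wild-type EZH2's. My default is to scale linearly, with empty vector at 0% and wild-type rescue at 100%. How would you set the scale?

I need both ends of this scale to mean what the modelers think they mean. Wild-type rescue looks right for 100%, since expression is matched and the control-guide arm shows whether rescue is complete. Spike-ins preserve global changes, and fixed regions avoid shifting peak calls. Two weeks of K562 growth should dilute most old H3K27me3. Unedited cells add background, but the western should reveal a large fraction.

For zero, I'm assuming empty vector equals an EZH2 with no activity. These cells express EZH1, though, which uses the same EED and SUZ12. With EZH2 gone, EZH1 has freer access to those partners and can maintain some H3K27me3. My variant is stable and assembles normally, so I expect it to compete for those partners, and possibly for chromatin sites, even if it catalyzes nothing. The empty-vector arm could therefore contain more EZH1-derived signal than either rescue arm.

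Would that matter? Suppose wild type gives 100 units, empty vector 30 and an assembled but inactive EZH2 gives 10. A variant giving 30 would score 0% on my default scale, yet 22% against the inactive protein. A weaker but still active variant would score negative. I don't know the real gap, and none of my current arms measures it. Near-endogenous expression doesn't remove it, since normal amounts of EZH2 can compete too.

Knocking out EZH1 would remove that background but change the cellular setting. An inactive EZH2 would preserve the setting and match the competition.

I'll add a guide-resistant, catalytically dead EZH2 arm, confirmed to match in expression and assembly, and use that as 0%. Within each replicate, I'll calculate 100 × (variant − dead)/(wild type − dead), keeping empty vector as a comparison outside the scale. The collaborators will get the mean with its uncertainty, defined as the percentage of wild-type steady-state H3K27me3 restored, which need not be proportional to catalytic rate.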